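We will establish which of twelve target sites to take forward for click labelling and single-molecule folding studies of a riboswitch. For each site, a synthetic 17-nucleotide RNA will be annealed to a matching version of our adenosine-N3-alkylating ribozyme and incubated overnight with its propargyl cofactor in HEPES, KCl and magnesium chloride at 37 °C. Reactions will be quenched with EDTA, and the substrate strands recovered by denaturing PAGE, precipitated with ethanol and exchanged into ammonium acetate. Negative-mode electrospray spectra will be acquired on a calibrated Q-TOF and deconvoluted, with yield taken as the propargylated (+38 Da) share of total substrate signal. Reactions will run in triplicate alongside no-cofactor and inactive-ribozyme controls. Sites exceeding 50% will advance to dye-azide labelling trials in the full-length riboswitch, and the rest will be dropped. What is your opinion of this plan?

An adenosine that has been propargylated must survive a long journey to be counted at +38 Da, so I am checking where it might disappear. A small adduct on a 17-mer should change ionization only modestly. Potassium replacing a proton also adds about 38 Da, which is awkward after incubation in KCl, but ammonium acetate exchange should reduce it and both controls would reveal the remainder. Those controls also cover uncatalysed alkylation.

The product's own stability worries me more. Alkylation at N3 makes adenosine positively charged and weakens its glycosidic bond. RNA resists depurination better than DNA, but overnight incubation at 37 °C, followed by a warm gel and elution, gives the modified base time to leave or undergo hydrolytic ring opening. Base loss would give a strand roughly 117 Da lighter than the starting RNA, which could then break. Water addition would give roughly +56 Da, possibly with the alkyne still available for labelling.

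Neither product counts as +38, and fragments or shifted species may be left in the gel when the substrate band is cut. Unreacted RNA suffers no equivalent loss, so the measured yield would fall, and neither control could show this because neither makes the adduct. As a rough illustration, a site reaching 70% conversion would read about 41% if seven tenths of its product were lost before analysis. Later labelling trials would catch a false positive, but a site that labels well after a shorter reaction would already have been dropped.

I am fairly confident that this creates a real risk of rejecting useful sites, although I am unsure how fast the adduct decays here. I would make two changes before applying the cutoff. First, I would sample at roughly one and four hours as well as overnight. Second, I would analyse cold-desalted reactions by LC–MS without the gel, counting hydrated, abasic and cleaved products separately, and advance sites on their best yield of full-length, alkyne-bearing RNA.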